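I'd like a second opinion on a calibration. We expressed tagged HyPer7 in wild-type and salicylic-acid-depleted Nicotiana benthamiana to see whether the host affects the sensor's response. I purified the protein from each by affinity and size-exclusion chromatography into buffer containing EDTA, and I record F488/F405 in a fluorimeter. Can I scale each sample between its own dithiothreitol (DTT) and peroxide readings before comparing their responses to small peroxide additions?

Yes, you can. DTT becomes an unreliable minimum in living tissue with altered redox balance, including salicylic-acid-depleted leaves, where it can oxidise HyPer7. The likely reason is that the cells produce peroxide under reductive stress. Your measurements are on purified protein, so there are no cells to mount that response, whichever plant made the sensor. The ordinary calibration applies.

For each preparation, treat one aliquot with fresh 10 mM DTT and wait for the ratio to settle. That reading is Rmin. Give a separate, DTT-free aliquot increasing amounts of peroxide until the ratio stops rising, and take that reading as Rmax. Keep the protein concentration, buffer, temperature and instrument settings the same throughout.

For the response measurements, reduce the protein first, since it may have oxidised during purification, and remove the DTT by desalting. Add your peroxide doses, calculate 100 × (R − Rmin)/(Rmax − Rmin) with each preparation's own endpoints, and compare the curves. If you want a true oxidised fraction, also correct for the change in brightness at 405 nm.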